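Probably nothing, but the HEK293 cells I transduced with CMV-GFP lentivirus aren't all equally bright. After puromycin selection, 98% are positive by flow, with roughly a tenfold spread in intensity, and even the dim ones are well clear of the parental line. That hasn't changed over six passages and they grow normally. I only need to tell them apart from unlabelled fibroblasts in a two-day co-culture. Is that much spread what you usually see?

Yes, a tenfold spread is normal for a pooled lentiviral line. The cells differ in copy number and integration site, and puromycin only selects for enough expression to survive. With 98% positive and a stable signal over six passages, there is no need to sort or clone them.

Go ahead with the co-culture, and run each cell type alone alongside it. Set your GFP gate against the fibroblasts, which are often more autofluorescent than HEK293, and exclude doublets so that mixed pairs aren't counted as green. If you're imaging, choose an exposure that picks up the dimmest HEK293 cells. The 2% that are negative will score as fibroblasts, which only matters if fibroblasts are a small minority or you need to recover them very pure.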